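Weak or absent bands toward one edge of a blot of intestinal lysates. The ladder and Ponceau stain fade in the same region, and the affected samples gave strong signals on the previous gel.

This is almost certainly uneven transfer. The ladder and Ponceau fade together, so the protein is missing from that part of the membrane, and neither sample degradation nor the antibody would explain that.

The likeliest cause is poor contact at that edge, usually from flattened sponges or a warped cassette. Replace tired pads or add a sheet of filter paper so the sandwich closes snugly, and check that every layer covers the whole gel. Next is a low buffer level, particularly if the faded edge sat uppermost, so fill the tank to the blotting mark. Trapped air or incomplete wetting can also do it, although bubbles usually leave sharply outlined blank spots. Wet PVDF in methanol for about 30 seconds (buffer alone for nitrocellulose), equilibrate it for five minutes, then assemble under buffer and roll out each layer. On a semi-dry unit, check for dirty plates, a drying stack or a lid that isn't level.

The quickest check is to Coomassie stain the transferred gel, if you still have it. More protein or prestained ladder left at that edge confirms incomplete transfer. An evenly emptied gel suggests the protein left but failed to bind, which points toward membrane wetting.

Rerun the same lysates with a ladder on both sides and the affected samples in the middle, and note the cassette's orientation. Keep your usual transfer settings, since they worked before, and photograph the Ponceau before committing any antibody. If the same edge fades again, swap the cassette, then try another transfer unit and inspect yours for a damaged electrode.

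I wouldn't quantify the affected lanes, even with total protein normalization, because transfer losses aren't necessarily equal across protein sizes.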